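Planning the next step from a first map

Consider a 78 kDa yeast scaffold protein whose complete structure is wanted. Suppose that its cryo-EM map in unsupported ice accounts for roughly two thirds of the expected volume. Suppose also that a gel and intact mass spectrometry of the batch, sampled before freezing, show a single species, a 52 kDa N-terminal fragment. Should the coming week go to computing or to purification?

It should go to purification. A short map deserves further sorting when full-length protein went onto the grid. For kinesin-binding protein, removing the dominant partial classes and repeating 2D classification with more classes uncovers whole particles whose views complement those on graphene oxide.

Here, however, the sample in the tube already lacks 26 kDa, a third of its mass, which matches the map. Classification cannot retrieve a region that was never frozen. Prepare fresh protein with protease inhibitors, verify the 78 kDa mass and make new grids.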